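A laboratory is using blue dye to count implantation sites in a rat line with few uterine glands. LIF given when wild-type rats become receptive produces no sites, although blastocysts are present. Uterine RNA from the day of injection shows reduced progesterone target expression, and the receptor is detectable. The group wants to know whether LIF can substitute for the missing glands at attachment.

Time LIF by the mutant's own priming. Suppose priming accumulates at rate r and must reach a threshold P before LIF works. Readiness then takes P/r, so a smaller r postpones it, and a normally timed dose can fail in a rescuable uterus. Measure progesterone targets on successive days, inject when they match receptive controls, and compare with vehicle-treated mutants. If they never recover, waiting is unlikely to help. If sites decidualize poorly, test longer priming through progesterone-maintained diapause. The evidence comes from one mouse line, so measure the rat's lag directly.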